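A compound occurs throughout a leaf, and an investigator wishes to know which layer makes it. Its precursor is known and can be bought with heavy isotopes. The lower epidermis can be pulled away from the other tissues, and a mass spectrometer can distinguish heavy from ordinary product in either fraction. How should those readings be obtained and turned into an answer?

Begin with the balance for any tissue:

Labeled product found = amount made + amount imported − amount lost.

Incubating a layer alone sets import to zero, but the reading equals synthesis only if loss is small. Isolation can make loss overwhelming, as in lupin epidermis, whose alkaloids all but vanish within hours. A reading near zero is then compatible with a major source. Adding back what is in the medium may fail, since the cells may have died or metabolized the product. Other species may differ, which comparing unlabeled product before and after incubation will reveal.

It follows that the layers should stay joined. Feed a whole detached leaf through its petiole, and separate and freeze the tissues at harvest.

This restores the import term, which requires three precautions. First, synthesis precedes spreading, so sample early and repeatedly, comparing both labeled abundance and 100 × labeled / (labeled + unlabeled). The percentage alone depends on existing pools. Second, labeling depends on supply, so measure labeled precursor in each fraction. Third, sufficiently rapid import resembles synthesis, so locate the source independently through enzyme expression or imaging.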